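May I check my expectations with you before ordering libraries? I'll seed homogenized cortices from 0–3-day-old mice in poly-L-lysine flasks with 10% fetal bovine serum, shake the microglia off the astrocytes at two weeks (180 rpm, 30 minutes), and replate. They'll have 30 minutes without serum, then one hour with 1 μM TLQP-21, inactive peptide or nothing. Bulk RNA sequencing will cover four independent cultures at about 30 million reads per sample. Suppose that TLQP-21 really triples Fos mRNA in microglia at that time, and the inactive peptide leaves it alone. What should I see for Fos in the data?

The measured fold change depends on how much of the baseline Fos RNA comes from microglia and whether enough reads are collected to count it.

Astrocytes released by shaking could dilute the response. However, 30 minutes at 180 rpm mainly frees loosely attached microglia, while the astrocyte sheet stays on the coated flask, typically giving roughly 90 to 95% purity or better. If unresponsive cells supplied 5 to 10% of baseline Fos, a true tripling would read as 2.8 to 2.9-fold. They would have to supply half of it to pull the result down to twofold, which is unlikely with this harvest.

Handling also induces Fos. Its mRNA usually peaks around 30 to 45 minutes after a stimulus and decays with a half-life of roughly 10 to 20 minutes, so a pulse from the change to serum-free medium should have largely faded by collection at 90 minutes. Any remainder is shared by all groups, and the assumed tripling already refers to the moment of harvest. Prompt lysis in the well will preserve it.

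Sequencing depth is ample. At a rough baseline of 10 to 100 counts per million, 30 million reads would give some hundreds to a few thousand Fos counts per control sample. Counting noise would be about 2 to 7%, against a 200% increase, and Fos would remain far too small a share of the library to distort normalization.

Fos should therefore appear about threefold higher with TLQP-21 than with either inactive peptide or no treatment, a log2 fold change near 1.5 to 1.6, while inactive peptide versus untreated should be near zero on that scale. With culture included as a pairing factor, four preparations should probably detect this clearly, although fold-change shrinkage may lower the reported estimate slightly.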